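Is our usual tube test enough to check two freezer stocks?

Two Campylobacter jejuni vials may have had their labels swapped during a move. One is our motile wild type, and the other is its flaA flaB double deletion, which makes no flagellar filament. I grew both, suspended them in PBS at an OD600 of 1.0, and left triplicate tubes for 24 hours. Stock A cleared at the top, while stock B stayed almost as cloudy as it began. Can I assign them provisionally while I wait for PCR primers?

Best answer: Yes. Stock A behaves like the wild type and stock B like the deletion, and PBS is a suitable medium for that distinction.

The choice of liquid becomes a concern when a strain keeps some of its flagella, as certain metabolic mutants do. It may then clump normally in PBS and in plain Mueller-Hinton broth, while showing a defect at 24 hours in Mueller-Hinton broth containing 0.002% Tween-20. Your deletion makes no filament whatsoever. Cells like that generally stay suspended in ordinary PBS, and your tubes already separate clearly, so you have no reason to add detergent or compare media.

Finish in the usual way. Work out 100 × (initial OD − final OD) / initial OD for each tube, using readings from the top 1 mL, and check that the replicates agree. Record the stock with high autoagglutination as the presumed wild type and the one with little or none as the presumed deletion. Confirm the genotypes when the primers arrive, as you would after any labeling mix-up.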